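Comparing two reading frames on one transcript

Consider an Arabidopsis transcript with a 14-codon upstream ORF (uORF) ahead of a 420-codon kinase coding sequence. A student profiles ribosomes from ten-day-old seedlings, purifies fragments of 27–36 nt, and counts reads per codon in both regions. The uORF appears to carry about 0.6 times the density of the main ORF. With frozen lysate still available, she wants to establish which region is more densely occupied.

The comparison requires equal recovery of footprints from both regions, which this size window cannot guarantee. Even in cycloheximide, some ribosomes have a vacant A-site and protect only about 21–25 nt. Their footprints can be enriched near start codons, and every position in a 14-codon uORF is near one. The value of 0.6 is thus probably an underestimate, although the shortfall may be slight. Trimming the start and stop peaks would leave any early-codon bias in place.

The essential remedy is to return to the lysate and recover about 20–38 nt. Identify the two classes at stop codons, where they should have matching 5′ ends and 3′ ends about 8–12 nt apart. After confirming that short reads are periodic, tabulate short, long and combined density per codon in each ORF, and compare the combined values. Ribosome pairs can also collect at uORF stops, so if digestion preserves disomes, analyze their 50–75 nt fragments separately.

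The positional evidence comes largely from one laboratory, and others report mixed findings. Always compare long-only and combined ratios in your own material.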